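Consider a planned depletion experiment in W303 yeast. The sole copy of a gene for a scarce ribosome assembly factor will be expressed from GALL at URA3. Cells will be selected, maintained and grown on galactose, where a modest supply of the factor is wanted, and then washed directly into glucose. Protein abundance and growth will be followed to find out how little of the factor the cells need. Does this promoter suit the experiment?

The answer follows from the balance between making a protein and losing it.

1. Let P be the protein concentration and s its synthesis rate in a given medium. Assume first-order loss by degradation at rate d and dilution at growth rate g. Then dP/dt = s − (d + g)P.

2. At steady state, P = s/(d + g). The level before shutoff is therefore set by synthesis in galactose, and the eventual floor is set by synthesis in the medium that serves as the off state.

3. Assume also that the transcript clears quickly and that d and g stay constant. After the change of medium, P(t) = Pfloor + (Pstart − Pfloor) × exp[−(d + g)t]. This is an approximation, since growth may slow as the factor runs out.

4. Notice that the starting level and the floor depend on separate values of s. Nothing in the equations makes a promoter with low induced synthesis have low uninduced synthesis. Indeed, GALL is about 50-fold weaker than full-length GAL1 when induced, yet leakier in raffinose. An experiment that used raffinose as its off state would call for single-copy GAL1. Other candidates would need measuring in that medium with a stable reporter, because a large d shrinks the signal and conceals leak.

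5. Insert the media actually used here. The cells go from galactose straight to glucose, so synthesis in raffinose never enters the calculation. Both promoters are tight in glucose, and the floor is very low for either.

6. What remains is the starting level. GALL supplies the modest amount wanted and leaves less protein to clear. With a negligible floor, the time to reach a threshold T is approximately ln(Pstart/T)/(d + g), so starting lower also shortens the wait.

Keep GALL, confirm that the strain grows well on galactose, and follow protein and growth after the transfer to glucose as planned.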